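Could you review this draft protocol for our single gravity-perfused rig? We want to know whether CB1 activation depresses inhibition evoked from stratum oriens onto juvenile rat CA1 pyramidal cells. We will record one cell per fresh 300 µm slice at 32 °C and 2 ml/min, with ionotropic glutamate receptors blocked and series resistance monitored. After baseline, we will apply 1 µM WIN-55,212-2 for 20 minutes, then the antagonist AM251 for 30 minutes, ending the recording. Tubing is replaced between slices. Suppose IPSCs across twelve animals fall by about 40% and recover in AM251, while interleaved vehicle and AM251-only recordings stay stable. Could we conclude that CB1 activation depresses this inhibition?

Let's start with what else could shrink an IPSC over twenty minutes. Rundown or rising series resistance could, but we are monitoring access, the interleaved vehicle recordings stay stable, and a deteriorating cell would not be expected to recover just when we add an antagonist. Reduced excitation of interneurons could also do it, but with ionotropic glutamate receptors blocked we are looking at directly evoked inhibition.

Next we should consider the drugs' stickiness. Both are lipophilic, and WIN washes out of slices poorly, which makes antagonist reversal the appropriate test. Thirty minutes at this flow and temperature is a reasonable allowance. We never need to wash AM251 out, since the recording ends there, and fresh slices and new tubing remove the main routes of carryover. Any meaningful AM251 residue in the chamber would blunt the WIN response, so it could not manufacture our result.

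Could the recovery be a separate enhancement that merely masks continuing depression? AM251 can relieve tonic cannabinoid suppression or act as an inverse agonist, but our AM251-only recordings are stable, which argues directly against that. WIN also activates CB2 and can affect calcium channels directly at higher concentrations. However, direct channel block should not reverse with AM251, and AM251 strongly prefers CB1 to CB2. The known abundance of CB1 on CCK interneuron terminals in CA1 fits the pharmacology, and a partial depression is what we would expect when stimulation also recruits CB1-negative axons.

With twelve animals and one cell per slice, we also have real biological replication. We aren't claiming a presynaptic locus or a particular interneuron class, so we need no further experiments to establish those.

The risk of misattributing this effect is small. We can run the protocol as drafted and, given those results, conclude that CB1 activation depresses this inhibition.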